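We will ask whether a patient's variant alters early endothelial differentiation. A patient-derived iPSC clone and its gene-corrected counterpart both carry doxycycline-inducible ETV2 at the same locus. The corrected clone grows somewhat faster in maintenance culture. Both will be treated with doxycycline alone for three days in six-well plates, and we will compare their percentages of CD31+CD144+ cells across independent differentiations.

Both genotypes will be induced at near confluence in unsupplemented, ordinary DMEM/F12. Substituting the Advanced formulation could leave most cells marker-negative even in a healthy line, obscuring the comparison. It contains insulin, which depresses purity, so insulin-bearing supplements are excluded too.

Three independent pilot runs at 1, 2 and 3 million cells per well will establish densities giving each clone an almost complete monolayer overnight. Plating will use Matrigel and mTeSR with 10 µM Y-27632. After 24 hours, wells will be photographed, rinsed and switched to induction medium with 1 µg/mL doxycycline. They will be fed daily until Accutase collection at 72 hours.

We will report the within-run difference in double-positive percentage, alongside yield, defined as viable cells collected × double-positive fraction ÷ cells plated. Net cell loss is normal here and does not itself indicate disease. The corrected clone should exceed roughly 95%, though this benchmark has limited support across lines. If it does not, we will check medium and confluence before interpreting genotype. Any difference will need confirmation in additional clones.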